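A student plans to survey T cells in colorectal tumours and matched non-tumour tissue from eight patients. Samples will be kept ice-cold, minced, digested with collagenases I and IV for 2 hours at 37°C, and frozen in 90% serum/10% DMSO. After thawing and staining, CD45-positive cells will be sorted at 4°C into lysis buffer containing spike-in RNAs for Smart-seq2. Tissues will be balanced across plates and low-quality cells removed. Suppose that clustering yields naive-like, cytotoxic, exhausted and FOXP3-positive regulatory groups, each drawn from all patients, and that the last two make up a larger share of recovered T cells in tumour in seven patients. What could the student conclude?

Let's first ask whether handling could have created these groups. Sorting can stress cells, but a heat-shock cluster requires new transcription, and cells sorted at 4°C straight into lysis buffer have little opportunity for that. The two-hour digestion at 37°C is a likelier source of FOS, JUN and heat-shock transcripts. Even so, it would have to generate coherent regulatory or exhaustion programmes to explain our clusters, which is unlikely. We would simply be cautious about interpreting stress and immediate activation genes.

Could digestion and freezing distort the proportions? They can lose some subsets preferentially, but both tissues receive the same treatment. To manufacture this pattern, the losses would have to differ substantially between tissues, in the same direction in seven patients. Some distortion is plausible, but it is a poor explanation for the whole shift.

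We can conclude that these four T-cell states are shared across the patients, and that exhausted and regulatory cells are relatively enriched among T cells recovered from tumour in seven of eight. This is consistent with an immunosuppressive tumour environment. We have measured shares and transcriptional states, so absolute numbers per gram, suppressive function and tumour specificity would need separate measurements.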